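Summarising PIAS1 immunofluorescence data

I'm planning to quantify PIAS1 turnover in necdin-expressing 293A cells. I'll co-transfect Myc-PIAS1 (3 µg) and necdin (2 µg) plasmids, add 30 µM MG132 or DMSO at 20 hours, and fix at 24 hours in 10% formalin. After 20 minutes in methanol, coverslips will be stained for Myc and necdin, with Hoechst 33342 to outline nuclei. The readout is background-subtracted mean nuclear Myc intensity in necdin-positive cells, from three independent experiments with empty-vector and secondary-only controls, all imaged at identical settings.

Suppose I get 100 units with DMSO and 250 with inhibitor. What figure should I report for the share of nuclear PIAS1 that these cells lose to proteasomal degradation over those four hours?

Both sets of cells start with the same PIAS1 pool at 20 hours. If they then make equal amounts and MG132 blocks proteasomal loss, the 250 units represent what would be present without that loss, and the 150-unit gap is what the DMSO cells degraded. A wrong answer with clean controls would require MG132 to change nuclear signal by another route, which secondary-only and empty-vector coverslips would not identify.

One route is redistribution. Proteasome inhibition can gather proteins into nuclear foci or cytoplasmic aggregates. However, movement within the nucleus largely preserves the whole-nucleus mean, provided pixels are unsaturated and the nuclear depth is sampled. For import alone to explain a 2.5-fold rise, at least 60% of PIAS1 would have to start outside the nucleus, which is unlikely for this predominantly nuclear protein and would be obvious in the images. Necdin moving between compartments likewise matters little if positivity is scored over the whole cell.

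Another route is altered synthesis, since MG132 can stimulate viral promoters and also dampen translation. Explaining the entire rise this way would take at least a 2.5-fold increase in production, and much more if PIAS1 were stable. That is unlikely within four hours in cells already expressing the plasmid strongly. Smaller changes could shift the estimate, so it should be treated as approximate.

The figure to report is about 60%, calculated as (250 − 100)/250 within each experiment and then averaged. Suitable wording is that nuclear Myc-PIAS1 was 2.5-fold higher after four hours of MG132, indicating that roughly 60% of what would otherwise have been present was lost through proteasome-dependent turnover. That denominator includes protein made during the four hours, so the figure should not be converted into a half-life for the starting pool.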